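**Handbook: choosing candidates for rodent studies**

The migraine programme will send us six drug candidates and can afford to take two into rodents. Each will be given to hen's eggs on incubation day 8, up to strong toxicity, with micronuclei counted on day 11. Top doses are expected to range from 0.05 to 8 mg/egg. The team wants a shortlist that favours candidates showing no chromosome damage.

1. **List each negative beside its strongly toxic dose**, where viability drops under 40%. Mark it unresolved if that dose is below roughly 1 mg/egg, a practical guide. Even benzo[a]pyrene looks clean under those conditions, so ranking on counts alone could promote a genotoxin.

2. **Find new limits for unresolved candidates on day 9.** Increase from the day-8 limit to the highest dose retaining at least 40% viability, because older eggs may tolerate more.

3. **Treat once on day 9 and score coded day-11 slides against solvent controls.** Repeated dosing need not improve detection. The single later dose reveals benzo[a]pyrene and potassium dichromate in White Leghorns, though the evidence is preliminary and goes no further.

4. **Include benzo[a]pyrene on day 9 at ten times its day-8 limit.** Only deaths or no response means that the schedule needs local calibration.

5. **Rank last.** Flag day-9 positives for follow-up, since nobody yet knows how often they are false. Shortlist an unresolved candidate as negative only after it passes the retest.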